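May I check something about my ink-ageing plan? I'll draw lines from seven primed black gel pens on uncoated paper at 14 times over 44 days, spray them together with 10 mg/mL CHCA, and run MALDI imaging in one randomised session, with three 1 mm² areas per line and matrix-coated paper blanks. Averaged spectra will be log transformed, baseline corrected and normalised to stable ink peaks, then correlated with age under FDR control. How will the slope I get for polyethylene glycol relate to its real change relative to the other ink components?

Let's write the PEG signal as its amount, times its response factor, times a local yield that covers ink thickness, matrix coverage and laser coupling. We can write the same for a stable ink peak in the same spectrum and ask what survives in the ratio.

Suppose older ink gives half the signal overall. Both peaks halve, and the ratio stays put, so general fading cannot pass for PEG loss. On the log scale, we get this cancellation by subtracting the log reference intensity. Spraying together and randomising one session also keep preparation and instrument drift from lining up with age.

Next we ask whether the response factors age differently. PEG mainly appears as sodium or potassium adducts, whereas the references may be dyes that are already charged. A constant difference only moves the intercept. To mimic, say, a 30% decline, PEG's extraction or ionisation would have to fall by 30% relative to the references. Yet the salt supply comes from the same ink, paper and matrix at every age, and all lines are rewetted by the same spray and analysed under the same conditions. Residual solvent could affect the freshest lines, but it is a less likely source of a sustained 44-day trend.

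We should therefore expect the slope to track PEG's real change relative to the stable components, in direction and approximate size, within each pen. With natural logs, a slope of b per day means the ratio changes by a factor of exp(44b) over the trial. That measures relative abundance, without itself saying whether any loss is degradation or migration.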